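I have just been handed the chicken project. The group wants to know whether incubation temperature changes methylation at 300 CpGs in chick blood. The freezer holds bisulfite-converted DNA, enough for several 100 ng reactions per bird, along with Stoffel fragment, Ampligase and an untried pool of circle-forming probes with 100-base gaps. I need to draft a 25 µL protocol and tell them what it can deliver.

My instinct is to put dNTPs comfortably above the polymerase's Km. But what I need is correct circles outcompeting empty and chimeric ones, and in this chemistry extra nucleotide can cost me inserts. I'll start within 5–50 nM and leave the fill at 50 °C for 16 hours, resisting a quick two-hour version.

Could I run dry? Chicken genomes are small, so 100 ng is around 85,000 copies. Multiplying by 300 targets and 100 bases gives about 4 fmol. I have 125 fmol even at 5 nM, so supply is fine.

I shouldn't assume this transfers to birds, especially as other groups have had mixed outcomes. I'll run the entire pool at 5, 50 and 500 nM, at 50 and 53 °C, and sequence all six. Measuring library concentration would fool me, since empties count too. I'll score anything with under five bases between the arms as empty, keep the insert-rich conditions, and take whichever covers the most sites.

I'll also warn the group today that an unbalanced pool may deliver only around 150 usable CpGs.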